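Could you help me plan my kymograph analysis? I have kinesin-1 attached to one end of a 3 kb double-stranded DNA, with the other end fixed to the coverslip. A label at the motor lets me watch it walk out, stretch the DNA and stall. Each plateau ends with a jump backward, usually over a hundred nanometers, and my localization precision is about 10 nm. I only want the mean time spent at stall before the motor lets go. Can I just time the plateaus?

Yes, time the plateaus. Long DNA can inflate run durations when it trails freely, because its slow diffusion keeps a detached motor close enough to rebind at almost the same spot. The camera then merges separate runs. Your DNA is anchored and under tension at stall, so recoil pulls a detached motor backward. The jumps are well above your noise, and each one marks the event you want to time.

1. Define the start of a stall. Use one rule for all traces, such as the point where forward movement levels off within the positional noise. Leave out the approach, during which tension is still building.

2. Set a threshold for backward jumps. With 10 nm precision, about 40 to 50 nm is a reasonable starting point. Apply it to traces of immobile labels to confirm that noise rarely crosses it.

3. End each stall at the first jump beyond that threshold. Do this even if the motor catches the microtubule again before returning to the anchor. If it climbs back to a plateau, start a new stall.

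4. Treat plateaus interrupted by bleaching or the end of the movie as censored. They contribute observed time but no detachment.

5. Fit the durations using a single minimum cutoff. For an exponential distribution, add up the time beyond that cutoff across all retained plateaus and divide by the number ending in a jump. Inspect the survival curve to check that one exponential is adequate.

6. Bootstrap by molecule to get a confidence interval, since repeated stalls from one tether share the same geometry.

Report that mean directly, with no correction factor for the DNA. Include the frame interval and jump threshold in your methods, since any slip below your detection limit would go uncounted.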